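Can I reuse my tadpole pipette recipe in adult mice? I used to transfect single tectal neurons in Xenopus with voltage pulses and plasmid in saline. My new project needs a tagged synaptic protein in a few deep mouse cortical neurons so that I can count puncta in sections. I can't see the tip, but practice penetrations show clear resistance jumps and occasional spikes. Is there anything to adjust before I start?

Most people would keep the saline and, if the sections came back blank, turn up the voltage. But although saline works in tadpoles, it can give essentially no labelling in mouse cortex, even with lovely contacts. Artificial cerebrospinal fluid has the same problem, and extra voltage risks labelling neighbours.

Change the fill first. Make an internal solution containing, in mM, 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP and 0.4 Na-GTP, adjusted to pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and a fluorescent dye to show clogs, then filter.

Search at 15 mbar, moving 2 µm per second. When successive steps bring resistance up by 8–10%, stop and release pressure without sucking. If nothing fires within two minutes, try single 2–5 ms injections of 10–200 nA, and move on if that fails. Give confirmed neurons about −12 V, in 0.5–2 ms pulses at 50 Hz for a second.

The evidence is from one group, and the mechanism is unproven. Perfuse your first two or three mice after 4–7 days and match cells to your logged sites.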